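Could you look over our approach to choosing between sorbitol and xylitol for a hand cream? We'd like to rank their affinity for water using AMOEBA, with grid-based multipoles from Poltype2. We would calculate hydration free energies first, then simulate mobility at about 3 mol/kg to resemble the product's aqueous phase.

Build each polyol twice, with hydroxyl oxygen quadrupoles at the default 0.7 and at full gas-phase strength, keeping everything else identical. For glucose, the default misses the generally used, imperfectly known hydration reference by roughly 4–5 kcal/mol on the weak side, making full strength the dilute choice. Your polyols may behave differently, so compare both versions with measured water activities. Check diffusion against experiment too, since you exceed 0.5 mol/kg: concentrated glucose moves too slowly with either setting, especially full strength. Use the better-supported version, and if neither fits, choose your humectant from bench measurements.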